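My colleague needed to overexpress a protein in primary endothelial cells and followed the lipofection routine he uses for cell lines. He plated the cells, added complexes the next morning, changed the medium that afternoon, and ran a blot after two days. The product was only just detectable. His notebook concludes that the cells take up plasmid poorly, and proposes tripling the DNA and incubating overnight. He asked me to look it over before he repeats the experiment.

Blaming uptake alone reads too much into a weak band. Plasmid that does enter can trip cGAS–STING, and the interferon response driven by TBK1 and IKKε likely silences much of its output. Tripling the DNA may not help, and a night in complexes may kill the culture.

I recommended a modest DNA dose, 2.5 µg per million cells, together with the TBK1/IKKε inhibitor MRT67307. He can keep his usual supplemented medium. The drug goes in at 5 µM right before the complexes, which come off after no more than 4 hours. His afternoon medium change is the critical moment: **the replacement needs 5 µM MRT67307 too**, since a short pulse is ineffective. Around hour 24 he should wash the drug away, and around hour 48 he should harvest.

A four- to fivefold improvement is a reasonable expectation, though it rests largely on bulk blots. He should include a transfection without drug, count positive cells, and watch their health. His empty-vector control needs matching treatment, because both plasmid and inhibitor disturb innate immune signaling.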